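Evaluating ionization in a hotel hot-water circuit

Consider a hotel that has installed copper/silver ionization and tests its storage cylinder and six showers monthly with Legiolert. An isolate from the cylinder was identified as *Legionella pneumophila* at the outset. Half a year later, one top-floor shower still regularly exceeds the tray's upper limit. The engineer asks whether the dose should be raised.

The customary reading takes the shower's most probable number (MPN) as evidence of surviving *L. pneumophila*, although nobody has identified the growth in its wells. Another bacterium inhabiting that fixture could give the same signal every month. The cylinder isolate speaks only for the cylinder.

Before judging the dose, resample all seven points, taking about a liter each to allow parallel plating and qPCR. Retain each tray until randomly drawn positives of both sizes have been tested by species-specific PCR under BSL-2 containment. Ten confirmations out of ten place the true-positive fraction above 74% with 95% confidence, and the MPN may then be reported with the number tested. A single failure means testing all remaining positives and recalculating from the confirmed large and small wells, or recording the tray as unquantifiable.

Only these confirmed values should be used to evaluate ionization, and the earlier readings remain presumptive. Finding an interferent would not clear the shower or prove the treatment effective, because *L. pneumophila* may persist there or in the cylinder.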